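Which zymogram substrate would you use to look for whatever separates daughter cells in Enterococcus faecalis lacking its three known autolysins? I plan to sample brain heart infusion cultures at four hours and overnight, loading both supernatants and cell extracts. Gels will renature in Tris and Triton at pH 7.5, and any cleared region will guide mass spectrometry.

People will warn that the enzyme could be in the fraction you discard, but you're loading both. Think instead about the gap between what the enzyme does and what you see. An assay that needs two successes reports nothing when only the first occurs. Fungal mutants that fuse perfectly well can look defective when fusion is scored by colonies, probably because the fused cells fail to grow.

Your two successes are cutting bonds and releasing wall material. A tightly cross-linked wall probably stays intact after modest cutting, so you could get empty lanes and abandon a real candidate.

Parental walls miss an E. faecalis muramidase that does appear on autoclaved cells lacking the class A penicillin-binding proteins, which have fewer cross-links. Get ΔponA ΔpbpF ΔpbpZ in your own background, because swapping strains can lower sensitivity. Harvest near OD600 0.3, even for testing overnight samples, then wash, autoclave and cast at about 0.2% weight/volume, with parental cells for comparison. Renature for 72 hours. Wall polymers are essential in some digestions and obstructive in others, so make both untreated and trichloroacetic acid-stripped versions.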